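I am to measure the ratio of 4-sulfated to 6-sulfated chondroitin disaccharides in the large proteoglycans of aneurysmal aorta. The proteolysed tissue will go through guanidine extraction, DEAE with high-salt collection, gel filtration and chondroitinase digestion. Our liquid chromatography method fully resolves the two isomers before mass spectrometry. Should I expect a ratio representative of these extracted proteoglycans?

The obvious objection is that the isomers have identical masses, but they will reach the detector separately.

I pause longer over throwing away fractions from a sample full of fragments, because a result is skewed whenever the waste holds a distinctive share of what is being counted. Spinning detergent-free worm homogenates, for instance, removes membrane-bound protein and can fake a drop in abundance. Here, chain-free G1 fragments of versican and aggrecan will elute early, and I'd expect G1 peptides to be weaker in my peak than in the starting extract.

But I am counting sugars. A fragment with no chondroitin sulfate contributes to neither side of my ratio, so losing every copy would change nothing. I expect a representative value for the large chain-bearing molecules, though I can't predict the number. I'll pool the high-salt peak as usual, at about 650–900 mM NaCl, carry on through gel filtration and digestion, and quantify both disaccharides against standards.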